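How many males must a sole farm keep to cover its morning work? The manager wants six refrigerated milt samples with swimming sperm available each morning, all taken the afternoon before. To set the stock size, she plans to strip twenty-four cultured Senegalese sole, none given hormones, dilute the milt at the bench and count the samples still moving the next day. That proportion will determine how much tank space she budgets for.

The usual approach is to collect into a dry syringe and dilute minutes later, but in cultured sole this lowers motility and leaves fewer samples moving after refrigeration than collecting straight into extender.

Follow that loss through the calculation. If a fraction p of stripped males gives a sample still motile next morning, six samples require about 6/p males. Dry collection lowers p, so it inflates the number of fish needed.

The loss arises between the pore and the extender, probably because undiluted urine activates sperm prematurely. The remedy is therefore to close that gap. Preload each 1 ml syringe with 200 µl of modified Leibovitz, draw 50 µl of milt directly into it, and keep it at 4°C. Motility still falls within 6 hours, so measure p at the real time of use. Activate 1 µl with 19 µl of seawater, and keep motionless samples and males with too little milt in the denominator.

Budget for 6/p males per session plus spares, using the p from preloaded syringes, and collect that way in production too.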